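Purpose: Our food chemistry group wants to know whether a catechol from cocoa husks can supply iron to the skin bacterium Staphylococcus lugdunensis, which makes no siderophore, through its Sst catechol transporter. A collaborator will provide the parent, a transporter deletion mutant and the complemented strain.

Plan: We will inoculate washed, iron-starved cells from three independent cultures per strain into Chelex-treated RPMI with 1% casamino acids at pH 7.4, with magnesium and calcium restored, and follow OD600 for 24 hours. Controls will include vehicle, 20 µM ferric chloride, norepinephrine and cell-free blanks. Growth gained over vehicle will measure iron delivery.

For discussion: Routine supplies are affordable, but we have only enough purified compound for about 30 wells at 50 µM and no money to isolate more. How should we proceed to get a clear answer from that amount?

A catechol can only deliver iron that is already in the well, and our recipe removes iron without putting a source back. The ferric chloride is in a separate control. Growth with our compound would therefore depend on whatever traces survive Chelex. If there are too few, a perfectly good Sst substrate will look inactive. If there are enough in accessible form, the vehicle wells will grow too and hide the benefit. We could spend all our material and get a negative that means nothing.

We should also ask whether the medium already supplies a carrier. Commercial casamino acids can bring catechol-like material that feeds iron to Sst, something suggested by limited experimental evidence rather than predictable from their description. The active compound is not firmly identified, and Chelex may leave it behind. Our vehicle would then be an unintended catechol treatment, with the parent already growing and the mutant looking unfit.

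We can check this for free by comparing parent and mutant without added ligand, in medium with and without the supplement. If the supplement favors the parent and 20 µM ferric chloride closes the gap, a hidden carrier is likely. For the assay, we should replace it with purified amino acids and adjust trace iron until vehicle cultures grow poorly and norepinephrine rescues only the parent and complement, which settles the iron supply too.

Only then will we spend eighteen wells on three strains and three cultures in duplicate, plus three compound blanks, leaving nine spare. A gain over vehicle that shrinks with deletion and returns with complementation would show delivery through Sst.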